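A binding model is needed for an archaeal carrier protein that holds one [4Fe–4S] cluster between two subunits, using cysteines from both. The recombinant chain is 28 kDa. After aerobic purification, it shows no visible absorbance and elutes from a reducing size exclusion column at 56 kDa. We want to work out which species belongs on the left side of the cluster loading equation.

Four cysteines shared across an interface also make a good zinc site. The column reports size, while the spectrum reports cluster. Writing P for a subunit, both P₂ and Zn·P₂ therefore appear colorless at 56 kDa, even with reductant. These data cannot exclude P as the true apo form.

Three predictions follow if metal holds the pair together.

1. Removing metal should give P. Treat with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, then compare elution against equally concentrated untreated protein.

2. Removing the ligands should also give P. A folded cysteine-to-alanine variant should run at 28 kDa without chelation.

3. Supplying cluster should restore pairing. Chelator-free monomer, incubated anaerobically with DTT, ferric chloride and sodium sulfide, should yield colored dimer, whereas the variant should not.

For occupancy, desalt and promptly assay iron and acid-labile sulfide. If a fraction f of the protein is dimeric and only dimers carry clusters, n apiece, bulk iron per two subunits is R = 4nf. Hence n = R/(4f).

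Write 2P + cluster → P₂·cluster only when all three predictions hold.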